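Screening cells with antibodies is meant to pick out well-made HIV envelope proteins for vaccine research. A good candidate can nevertheless be discarded as scarce, because a neighbouring sugar chain keeps the antibody from its site. Its abundance must be measured through a different part of the molecule.

Measurements of the cholesterol carrier ApoE can err in the same direction. One antibody detects its sugar-decorated forms poorly, perhaps because the sugars are in the way, and the signal rises when an enzyme trims them off. Both assays confuse recognisability with amount.

**Worked case.**

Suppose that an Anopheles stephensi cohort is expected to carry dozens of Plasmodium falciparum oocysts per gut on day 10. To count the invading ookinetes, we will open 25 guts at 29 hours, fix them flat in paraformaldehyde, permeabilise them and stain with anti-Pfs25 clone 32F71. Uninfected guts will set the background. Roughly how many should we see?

This plan also sees its target through one site, in material that has been chemically altered. If the alteration reaches that site, the signal falls regardless of abundance. Fixation stands where the sugars stood, so the count should err low and suggest that invasion has barely begun. No equivalent of the trimming enzyme is established here.

The size of the loss is particular to this antibody: expect possibly none at all to be visible. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, probably owing to a changed epitope, so heavily infected guts can match the uninfected background. Count invading ookinetes in complete series of Giemsa-stained 2 µm sections, taken at 28–32 hours. Reserve 32F71 for acetone-fixed bloodmeal smears, or for early oocysts on unfixed whole guts at 56–62 hours.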